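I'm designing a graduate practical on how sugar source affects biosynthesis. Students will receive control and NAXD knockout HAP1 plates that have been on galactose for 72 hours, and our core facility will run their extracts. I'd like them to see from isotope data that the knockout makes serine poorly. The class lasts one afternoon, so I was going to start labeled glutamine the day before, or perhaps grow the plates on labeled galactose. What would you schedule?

Have the students spike [U-¹³C₆]glucose into those plates and extract after 10 and 30 minutes. Pilot the amount beforehand.

Daylong glutamine detects the block but labels 3-phosphoglycerate only modestly, and bench experience suggests slow growth on labeled galactose. Growing the plates on glucose would erase the contrast in pools.

Ask each pair to correct for natural abundance and compute M+3/(M+0 + M+1 + M+2 + M+3). They should find 3-phosphoglycerate well labeled in both lines, with less label in the knockout's phosphoserine and serine. Have them conclude that the block lies after 3-phosphoglycerate.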